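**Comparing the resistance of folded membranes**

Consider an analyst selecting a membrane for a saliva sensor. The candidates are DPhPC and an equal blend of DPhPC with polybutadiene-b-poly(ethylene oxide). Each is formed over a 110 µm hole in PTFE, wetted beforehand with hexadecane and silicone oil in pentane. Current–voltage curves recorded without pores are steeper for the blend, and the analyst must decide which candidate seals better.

A shared pretreatment is fair only if it suits both membranes. DPhPC seals with or without silicone oil, but the blend reportedly leaks in its presence and seals with hexadecane alone. These curves may therefore reflect the choice of oil. Repeat both measurements on silicone-free equipment pretreated with 4% v/v hexadecane in pentane, and compare G = [I(V) − I(0)]/V. Because the evidence is limited and qualitative, also run replicates of both candidates with the original mixture. Leakage peculiar to the blend on that mixture points to incompatible oil.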